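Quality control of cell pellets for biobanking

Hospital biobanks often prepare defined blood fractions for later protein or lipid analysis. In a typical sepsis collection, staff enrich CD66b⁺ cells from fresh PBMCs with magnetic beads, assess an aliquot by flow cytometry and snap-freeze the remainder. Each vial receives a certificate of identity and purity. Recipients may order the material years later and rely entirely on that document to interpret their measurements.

A purity value counts every cell above a marker threshold, whatever its lineage. Among PBMCs from people with sepsis, CD66b can be bright on granulocytic cells and dim on CD14⁺CD15⁻ monocytic cells, and beads can recover both. A pellet certified as low-density granulocytes on CD66b alone may consequently contain monocyte proteins and lipids.

Certification therefore requires CD14 staining while the cells are intact. Aliquots taken before and after enrichment are labeled for CD66b, CD14, CD15, CD11b, CD33, HLA-DR and viability. The analyst includes monocytes in the live singlet gate, establishes positivity with fluorescence-minus-one controls, and counts CD66b-high CD14⁻ and CD66b-low CD14⁺ cells separately. The certificate lists both proportions under the name "CD66b⁺ cells enriched from PBMCs." The subsets may be described as PMN-MDSC-like and, given low HLA-DR, M-MDSC-like, but markers do not prove suppressive function. Vials offered as granulocytes require further sorting, or prior CD14 depletion with a repeat check.

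Because this mixture has been little studied, no standard correction exists. Each bank must measure its own preparations and assess other diagnoses separately.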